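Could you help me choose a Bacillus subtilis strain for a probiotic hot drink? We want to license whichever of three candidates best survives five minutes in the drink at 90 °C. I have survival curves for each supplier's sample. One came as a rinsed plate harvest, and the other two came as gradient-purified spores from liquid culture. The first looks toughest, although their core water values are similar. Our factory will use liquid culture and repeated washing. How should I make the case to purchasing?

Wait before recommending the first strain, because its lead may come from its preparation. Spores given only a rinse survive wet heat better than purified ones, and plate growth widens that gap. Similar core water cannot rule this out, nor can matching calcium dipicolinate or germination.

1. Grow at least two independent harvests of every candidate in liquid and clean them all by the factory procedure. This matters most, since you are buying performance at that purity.

2. Check that cleanup was comparable using microscopy and supernatant protein at 280 nm. Equalize spore counts, cold storage and any preheating.

3. Follow survival in the drink at 90 °C and at the intended dose. Read log10(N/N0) at five minutes directly, since the curves may bend.

4. Give purchasing that ranking together with the spread between harvests. Retest if the factory alters its washes.

There is no accepted factor for adjusting your present curves. The effect has been examined in few strains, mostly as dense suspensions in water, so its size in your drink is unknown. Comparing rinsed and purified halves of each harvest would reveal it.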